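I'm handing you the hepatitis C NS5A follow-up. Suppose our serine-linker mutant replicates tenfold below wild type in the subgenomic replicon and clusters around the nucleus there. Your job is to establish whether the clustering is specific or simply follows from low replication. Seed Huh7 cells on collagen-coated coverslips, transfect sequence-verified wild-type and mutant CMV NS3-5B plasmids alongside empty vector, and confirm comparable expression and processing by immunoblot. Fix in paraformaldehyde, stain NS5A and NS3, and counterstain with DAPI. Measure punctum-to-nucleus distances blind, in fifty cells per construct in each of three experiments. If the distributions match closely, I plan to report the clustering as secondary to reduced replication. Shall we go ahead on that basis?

Expressing NS3-5B from a plasmid uncouples protein production from RNA replication while still remodelling membranes, so I can see the logic. If the mutant alone clustered there, that would be good evidence of a direct effect. I need to think harder about what a match would mean.

Nuclear transcription of a normally cytoplasmic viral sequence could allow unwanted splicing, but the immunoblot should reveal any serious loss or misprocessing of protein. Differences in cell spreading could distort distances, although using the same cells on the same coating makes systematic bias unlikely. Neither worries me much.

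My larger concern is that the plasmid changes more than replication. Strong, continuous CMV expression can crowd the perinuclear ER with viral protein or saturate the host factors that distribute NS5A. The resulting puncta also lack replicating RNA, so a defect in moving active replication complexes might never appear. Comparable bands would not exclude either possibility. The constructs could therefore match because both cluster artificially, or because both stay dispersed in a system that cannot reveal the defect. Results are mixed across labs on whether plasmid expression actually hides such an NS5A defect.

Even two normal-looking distributions would show only that the mutation is insufficient to cause clustering in this setting. Nothing here tests whether lowering replication produces clustering, which is the claim you want to make.

I would go ahead with one addition: image the wild-type replicon with a nucleoside NS5B inhibitor, such as sofosbuvir, titrated to reduce replication roughly tenfold, alongside vehicle-treated wild-type and mutant replicons at the same time point. If the slowed wild type clusters and the plasmid distributions match, I would report the clustering as probably secondary. If it stays dispersed, a mutation-specific effect remains likely despite matching plasmids. I am fairly confident that relying on the plasmid match alone risks dismissing a real phenotype.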